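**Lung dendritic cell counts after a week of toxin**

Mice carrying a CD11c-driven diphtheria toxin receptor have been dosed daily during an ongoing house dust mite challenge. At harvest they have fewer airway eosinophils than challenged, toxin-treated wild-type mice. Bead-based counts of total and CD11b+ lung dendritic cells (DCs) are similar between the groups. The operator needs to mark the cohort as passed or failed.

Failing this cohort now could discard a successful depletion. CD64+ inflammatory DCs can climb above control levels and conceal conventional DC losses in both totals.

Regate, keeping CD64+ cells that are not macrophages. Count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ DCs separately. For each, calculate 1 − (mean transgenic count / mean wild-type count). Pass the cohort if both conventional subsets fell substantially, and record any inflammatory gain. Suspect failure if cDC1s, plasmacytoid DCs and alveolar macrophages persist. The evidence comes from fungal allergy alone, so confirm the offset in these counts.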